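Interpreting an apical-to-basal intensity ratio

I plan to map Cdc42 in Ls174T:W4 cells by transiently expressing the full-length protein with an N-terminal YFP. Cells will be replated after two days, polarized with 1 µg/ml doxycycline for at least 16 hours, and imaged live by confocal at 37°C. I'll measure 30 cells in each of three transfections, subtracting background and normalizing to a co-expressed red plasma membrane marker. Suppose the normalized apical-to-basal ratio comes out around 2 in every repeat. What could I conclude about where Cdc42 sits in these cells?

Cdc42 attaches to membranes through its C-terminus, where a geranylgeranyl lipid is added to the CAAX motif and neighbouring basic residues contact negatively charged lipids. In W4 cells, doxycycline activates LKB1 by inducing STRAD, and single cells gather their microvilli into an apical brush border. Those microvilli pack a lot of membrane into each confocal pixel, so even an evenly distributed membrane protein looks brighter there. Your red marker reports that folding, and dividing by it gives a measure of Cdc42 per unit of membrane.

YFP is about 27 kDa, somewhat larger than Cdc42 at 21 kDa, so it is reasonable to wonder whether it gets in the way. To distort the map, it would have to disrupt the membrane anchor or the surfaces that bind partners. An N-terminal tag leaves the C-terminus free for processing and sits away from the switch regions used by regulators and effectors, which is why this is the standard orientation for Rho GTPases. A fusion that failed to reach membranes would look diffuse, and one that merely stuck to the plasma membrane indiscriminately would track the red marker and give a ratio near 1. Neither would explain a reproducible ratio of 2, so the tag is no reason to doubt the result.

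You could therefore conclude that Cdc42, as reported by the YFP fusion, is enriched at the apical brush border of polarized W4 cells, at roughly twice its basal density per unit of membrane. The enrichment goes beyond what the extra microvillar membrane accounts for, and the basal membrane still carries Cdc42 at about half the apical density. This describes total Cdc42, since YFP reports both the GTP-bound and GDP-bound forms. Present the individual cell ratios with the three transfection means, treating those means as your independent replicates.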